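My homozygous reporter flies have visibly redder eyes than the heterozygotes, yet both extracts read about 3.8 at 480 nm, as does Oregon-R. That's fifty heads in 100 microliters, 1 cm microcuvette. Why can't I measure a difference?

Your spectrophotometer is almost certainly at its ceiling. At an absorbance of 3.8, less than 0.02% of the light gets through, so stray light dominates and different samples read alike.

Dilute the extracts 1:10 and 1:20 in extraction solvent, blank against that solvent, and aim for readings between 0.1 and 1. Oregon-R may need more dilution. If doubling the dilution halves the reading, you can multiply back and compare. Next time, try ten heads in 250 to 500 microliters, with at least three replicates matched for age and sex.

Spin hard and read only clear supernatant, since debris adds absorbance. If diluted samples still read very high, check that the cuvette window lines up with the beam and that your volume covers it.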